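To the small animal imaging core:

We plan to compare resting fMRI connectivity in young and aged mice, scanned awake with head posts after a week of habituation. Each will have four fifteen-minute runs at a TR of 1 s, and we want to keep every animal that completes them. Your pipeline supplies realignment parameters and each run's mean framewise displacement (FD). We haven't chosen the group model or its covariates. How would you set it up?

The convenient choice would be that mean, but it compresses a long, uneven record into one value. Whenever a nuisance is summarized this way, subjects with very different patterns can receive the same score. Adjustment then treats them as equivalent even though their measurements may be disturbed differently.

Young mice might struggle in bursts while aged mice move slightly and continually. Any resulting connectivity difference would be read as ageing, and it could either exaggerate or conceal the real change. That is a possibility to test in head-fixed mice. What is established in human fMRI is that mean FD leaves out reproducible variation in the spikiness, spectrum and autocorrelation of movement.

We suggest using the full FD traces. For each run, calculate the mean, median, standard deviation, skewness, log maximum and gamma fit parameters, plus wavelet measures of frequency balance and Hurst estimates of persistence. Average per mouse, standardize, and run principal component analysis. Compare ages on the scores, and check that loadings agree between split halves, since the human structure may not transfer. Begin with about five components as covariates, if animal numbers allow. Increase that number until a permutation test no longer shows the motion features predicting residual connectivity.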